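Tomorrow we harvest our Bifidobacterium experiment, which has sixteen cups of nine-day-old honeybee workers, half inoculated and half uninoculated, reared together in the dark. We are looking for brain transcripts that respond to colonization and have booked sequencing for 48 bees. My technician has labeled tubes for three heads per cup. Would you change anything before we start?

Take more bees, at random, and save their gutted abdomens unwashed at −80°C. Despite equal age and darkness, some will already be forager-like and others nurse-like. Genes tracking that split can outnumber microbiota-responsive genes roughly ten to one.

Before choosing brains, run hexane extracts of the abdomens through gas chromatography–mass spectrometry and classify the hydrocarbon profiles against hive nurses and pollen foragers. Cross-check with hypopharyngeal gland size and body and gut weights. Equalize states between treatments and include state in your model. Should inoculation change the proportions, sample randomly and report both adjusted and unadjusted comparisons.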